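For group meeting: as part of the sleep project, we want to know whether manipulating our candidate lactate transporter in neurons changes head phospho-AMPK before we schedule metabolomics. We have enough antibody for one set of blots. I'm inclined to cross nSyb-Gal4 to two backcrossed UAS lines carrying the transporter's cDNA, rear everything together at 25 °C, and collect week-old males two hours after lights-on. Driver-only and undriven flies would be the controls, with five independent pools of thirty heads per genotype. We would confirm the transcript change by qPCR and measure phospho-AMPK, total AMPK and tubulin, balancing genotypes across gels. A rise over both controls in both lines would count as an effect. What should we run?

Our lines carry cDNA, so we are adding transporter, and it is not obvious that phospho-AMPK should rise. Lactate carriers generally follow the lactate and proton gradients. Extra capacity could bring in fuel and lower phospho-AMPK, let fuel escape and raise it, or do nothing if transport is already near equilibrium. Counting only a rise could make us discard a real effect.

We also need to consider how much of the blot comes from neurons. A head contains eyes, muscle, fat body and glia, and the cells expressing nSyb might contribute a quarter of its phospho-AMPK, though that is a rough guess. A 50% neuronal increase would then move the whole-head signal by about 12%. With 15 to 20% scatter between pools and five pools per genotype, we can reliably detect only about 30 to 35%. Neuronal phospho-AMPK would have to more than double, and even its complete loss could be borderline. A flat blot is therefore quite likely even if the transporter matters, and qPCR cannot resolve that ambiguity.

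Dissecting brains would reduce the dilution, but AMPK responds to stress within seconds to minutes, so dissection could create a larger change than the one we seek. Frozen heads remain a sensible sample. Thirty provide ample protein, and twenty-five samples fit on two or three balanced gels. Insertion and background effects are reasonably covered by two backcrossed lines and both controls, while shared rearing and fixed collection time limit environmental and circadian differences.

Let's run the crosses and blots as proposed, but agree beforehand that a change in phospho-AMPK relative to total AMPK in either direction counts, provided both lines agree and differ from their controls. If nothing moves, we report the confidence interval as a limit on the whole-head effect and do not cancel metabolomics on that basis.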